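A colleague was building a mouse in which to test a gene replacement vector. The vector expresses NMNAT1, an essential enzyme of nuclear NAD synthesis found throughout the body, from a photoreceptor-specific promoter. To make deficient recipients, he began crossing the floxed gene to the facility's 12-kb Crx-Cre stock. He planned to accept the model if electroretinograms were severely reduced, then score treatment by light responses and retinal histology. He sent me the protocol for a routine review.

I recommended that he make the recipients with the 219-kb BAC-Crx-Cre. His present stock also deletes in the retinal pigment epithelium (RPE) and parts of the brain, where his vector would restore nothing. With an essential gene, that driver can give retinal whorls, stunting, and early death. A good vector might then appear to fail because the animal has injuries it was never designed to treat.

His acceptance test would miss this, since photoreceptor deletion with either driver can severely depress the electroretinogram. The BAC line has no detectable RPE recombination and can leave growth and retinal layers intact while still exposing a serious photoreceptor defect.

I asked him to confirm the construct with the supplier, check that a tdTomato cross labels photoreceptors but spares RPE, and note any bipolar labeling. He should then stain sections for enzyme loss and examine untreated eyes at postnatal day 9. The case for switching rests on a single, different gene pair, and Cre timing or efficiency may contribute, so these checks should precede any dosing.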